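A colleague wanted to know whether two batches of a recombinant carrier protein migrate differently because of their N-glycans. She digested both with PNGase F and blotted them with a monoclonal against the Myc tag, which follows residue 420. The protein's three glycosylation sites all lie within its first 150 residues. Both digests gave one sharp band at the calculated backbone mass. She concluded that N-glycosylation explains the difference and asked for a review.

Compare the epitope's position with the glycosylation sites first. Here the tag is at least 270 residues from the nearest one, so digestion leaves it unchanged. PNGase F can erase a monoclonal's signal when an occupied site lies within or beside its epitope, possibly because the asparagine becomes a charged aspartate. This construct has no such overlap, and the blot can be read in the ordinary way. The batches differ before digestion and run together afterwards, which supports her conclusion. She can report the result as it stands.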